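Genes used as identity tags are often shared with cells that nobody checked. A Rorc reporter, used to count innate lymphoid cells in mice, also labels T cells. Those with little surface receptor evade the routine exclusion and inflate the total, until another marker, CD5, exposes them.

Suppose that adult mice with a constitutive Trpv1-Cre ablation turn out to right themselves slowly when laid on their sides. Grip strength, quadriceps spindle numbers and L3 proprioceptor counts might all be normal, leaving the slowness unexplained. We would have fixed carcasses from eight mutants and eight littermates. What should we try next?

Here too, one tag selects the cells, and its unintended members can escape a routine check.

| Role | Cell counting | Ablation |
|---|---|---|
| Tag | Rorc reporter | Trpv1-Cre |
| Intended cells | Innate lymphoid cells | Pain and heat neurons |
| Also selected | T cells | Some back proprioceptors |
| Incomplete safeguard | Receptor exclusion | Leg and lumbar counts |

Stopping now could wrongly clear proprioception. Unlike stray T cells, killed neurons cannot be gated out, so look for their absence.

Trpv1 is expressed before birth in proprioceptors that supply back muscles and contact the median motor column. They differ molecularly from limb proprioceptors, so normal legs cannot establish their survival. From the carcasses, count parvalbumin and Runx3 neurons in T6-T9 ganglia, innervated spindles in erector spinae, and VGLUT1 boutons in each motor column. Selective loss should reduce back endings and median column boutons while sparing the lateral column.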